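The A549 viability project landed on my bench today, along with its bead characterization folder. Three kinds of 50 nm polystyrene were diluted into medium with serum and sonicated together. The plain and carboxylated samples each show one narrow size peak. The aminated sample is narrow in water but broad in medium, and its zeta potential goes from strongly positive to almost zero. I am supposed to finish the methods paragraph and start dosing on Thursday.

I could write that serum removed the charge and clumped the beads, but every sample in medium was also sonicated. That step can itself aggregate aminated polystyrene while leaving the other surfaces well dispersed. With vortexing alone, aminated beads can start out mostly single even at near-zero zeta potential.

Before Thursday, I will divide a fresh dilution into vortexed and sonicated portions and size them straight away, along with bead-free medium. If larger peaks appear only after sonication, I will dose with freshly vortexed beads so that avoidable clumps cannot distort the viability comparison.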